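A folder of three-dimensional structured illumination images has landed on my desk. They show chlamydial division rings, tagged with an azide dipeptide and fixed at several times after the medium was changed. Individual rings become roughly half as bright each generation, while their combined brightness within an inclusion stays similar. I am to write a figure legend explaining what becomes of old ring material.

A hurried legend would claim that daughters inherit old rings, although that material might be replaced within tens of minutes. Residual intracellular probe can keep labeling new rings, and flooding with ordinary D-Ala-D-Ala does little to stop it. Better resolution cannot separate these explanations.

I will request a closely sampled, hour-long chase in 125 µM MP265, with a vehicle control and proof that the drug prevents labeling. Additional coverslips should then spend 30 and 60 minutes without drug or probe. Rings that vanish and light up again would indicate rebuilding from retained label.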